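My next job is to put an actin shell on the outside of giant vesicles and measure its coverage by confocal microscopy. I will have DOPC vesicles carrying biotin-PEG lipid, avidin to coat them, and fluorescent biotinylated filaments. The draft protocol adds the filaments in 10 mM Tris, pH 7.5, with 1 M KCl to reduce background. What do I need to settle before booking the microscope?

I need to settle the salt. On flat, avidin-coated supported bilayers at pH 7.5, biotinylated actin packs densely within minutes at 50 mM KCl but hardly attaches at 1 M. If vesicles behave likewise, I would get no shell.

I'll load osmotically matched vesicles for ten minutes at each concentration, alongside vesicles blocked with free biotin after coating, then rinse in their loading buffers and count filaments. If 1 M coats only unblocked vesicles, I'll keep it. If only 50 mM does, I'll load there and recount after any buffer change. Coated controls or lost filaments will send me to try neutravidin.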